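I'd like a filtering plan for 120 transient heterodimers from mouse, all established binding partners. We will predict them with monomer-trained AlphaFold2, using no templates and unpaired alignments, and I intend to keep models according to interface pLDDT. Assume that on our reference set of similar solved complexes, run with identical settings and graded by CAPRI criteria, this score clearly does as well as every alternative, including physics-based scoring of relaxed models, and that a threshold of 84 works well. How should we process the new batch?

Your intended filter is the right one. The usual concern with pooled transient heterodimers from this predictor is that confidence separates near-native from incorrect models less well than Rosetta cross-interface binding energy, calculated after constrained relaxation. That advantage is not the same in every lab, which is why each group should test it on similar complexes of known structure and use energy unless a simpler score clearly does as well. Your reference set is that test, and on your assumption interface pLDDT passes it. Relaxing the whole batch would cost computing time with no demonstrated gain in sorting.

1. Confirm that the new runs use the same weights, alignment procedure and template setting as the reference runs, since the comparison applies to that pipeline.

2. Generate five models for each pair and rank them by pTM, which is a good way to choose within one complex.

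3. In each chosen model, find all residues within 4 Å of the other chain. Use the same definition of distance as you did for the reference set.

4. Average pLDDT over those residues, and assign zero if there are no contacts. Do not substitute the whole-model average, because well-folded chains can score highly even when they are misplaced.

5. Pool the chosen models and sort them from highest interface pLDDT to lowest.

6. Apply your threshold of 84, which your own solved structures support. Treat a pass as evidence about the pose, and continue to rely on your experiments for the fact that the proteins bind.

7. Save the scores and settings alongside the reference results, so that you can repeat the comparison if you change predictor or move to another class of complex.

For this batch, go ahead and keep the models with interface pLDDT above 84.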